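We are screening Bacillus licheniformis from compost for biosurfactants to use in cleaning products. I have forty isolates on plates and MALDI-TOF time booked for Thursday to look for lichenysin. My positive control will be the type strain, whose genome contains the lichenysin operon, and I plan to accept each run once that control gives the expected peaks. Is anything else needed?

Use a chemically confirmed lichenysin producer as your control. The type strain can show no lichenysin despite having the operon, so your rule could reject perfectly good runs. Grow the producer alongside your isolates, measure cell-surface extracts and supernatants separately, and score each strain from its own peaks, confirmed by fragmentation. Treat the type strain as another unknown. If it stays negative across media, harvest times and both fractions while the producer works, verify its identity by protein fingerprinting and report lichenysin as not detected under those conditions.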